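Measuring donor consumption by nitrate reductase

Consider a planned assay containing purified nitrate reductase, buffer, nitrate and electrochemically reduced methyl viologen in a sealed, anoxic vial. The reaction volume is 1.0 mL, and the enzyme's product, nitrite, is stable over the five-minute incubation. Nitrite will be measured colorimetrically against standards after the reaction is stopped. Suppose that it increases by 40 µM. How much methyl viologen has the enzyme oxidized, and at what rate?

Reducing nitrate to nitrite takes two electrons, and each reduced methyl viologen radical supplies one. The amount of donor oxidized is therefore twice the amount of nitrite formed.

This reasoning requires that the electrons come from the named donor and that reduction stop at nitrite. It can fail in mixed cultures. In one nitrate-reducing benzene enrichment, heavily diluted into medium containing vitamins, cells multiply and make roughly 0.5 mM nitrite before consuming any benzene. Converting that nitrite credits the culture with degradation that has not occurred, so such work needs benzene-free controls and gas chromatography.

The enzyme vial meets both requirements. It contains no cells, methyl viologen is its only electron donor, and the nitrite is not reduced further. The ordinary calculation applies.

An increase of 40 µM in 1.0 mL is 40 nmol of nitrite, which corresponds to 80 nmol of donor. Dividing by five minutes gives the average rate. Report 80 nmol of methyl viologen oxidized, at 16 nmol per minute.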